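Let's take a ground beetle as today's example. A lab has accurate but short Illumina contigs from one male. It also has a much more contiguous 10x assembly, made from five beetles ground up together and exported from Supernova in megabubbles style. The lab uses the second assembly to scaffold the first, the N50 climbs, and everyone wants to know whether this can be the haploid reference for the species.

A megabubbles export contains both haplotypes of each phased region. Scaffolding can install those alleles as separate loci, however clean your contigs were, so expect many or most complete BUSCOs, normally single-copy genes, to appear falsely duplicated. N50 won't warn you. Instead, sequence one beetle, export in pseudohap2 style, and scaffold with just one of the two files. Even that file may hold extra alleles, so first look for duplicated BUSCOs, half-depth regions, and length beyond a k-mer estimate. If these point to leftover alleles, run Purge Haplotigs and check again.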